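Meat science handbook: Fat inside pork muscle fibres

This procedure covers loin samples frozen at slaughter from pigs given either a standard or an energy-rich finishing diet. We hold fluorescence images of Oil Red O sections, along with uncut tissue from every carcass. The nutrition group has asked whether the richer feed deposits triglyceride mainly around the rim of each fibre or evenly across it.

The existing images cannot settle this question. Oil Red O tends to exaggerate the rim's share, perhaps by staining membrane lipids while its background conceals droplets. Extra fat in the interior could therefore be overlooked, however clean the slides appear.

1. Return to the uncut tissue and prepare sections for BODIPY 493/503. This step matters most, because reanalysing the old images keeps the old dye's bias.
2. Place both diets on every slide so that staining batches cannot mimic a feed effect. Fix, label laminin and fibre type, and incubate with BODIPY for 20 minutes away from light.
3. Collect images by the next day, as droplet counts may decline afterwards. Use 488 nm excitation and report the emission range so that others can reproduce it.
4. Sample 13 or more fibres of each type per pig. Adjust that starting number by drawing repeated subsets from a larger pilot, since pork may be more variable than human muscle.
5. Use the laminin outline to define rims 2 µm and 5 µm wide, each with its remaining interior. This reveals whether the answer depends on the boundary chosen.
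6. Hold thresholds constant and express each region's content as 100 × stained area / region area, which allows for unequal areas. Add droplet size and density.
7. Follow individual fibres through serial sections to obtain 100 × SD / mean. Expect very roughly 5–10%, and distrust diet effects smaller than your own figure.
8. Test the diet-by-region interaction, allowing for shared pigs and pens, because it asks directly whether feed affects the two regions differently.

This guidance rests on sparse human evidence, and BODIPY is not a proven reference. Stain adjacent pork sections with each dye, and seek electron microscopy if a decision hinges on location. Meanwhile, the original images can support broad whole-fibre rankings, but no claim of preferential deposition at the rim.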